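A hasty reader of a vesicle recipe would take the starting lipid ratio for the finished one. Yet vesicles fused inside droplets in fluorinated oil lose some lipids more than others, possibly into the oil. Any process that leaves a phase behind can remove ingredients selectively, spoiling calculations based on what went in.

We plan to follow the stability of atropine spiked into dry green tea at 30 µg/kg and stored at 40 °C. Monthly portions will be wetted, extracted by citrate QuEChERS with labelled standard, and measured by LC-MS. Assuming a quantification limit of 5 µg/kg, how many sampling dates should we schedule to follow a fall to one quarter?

This schedule also relies on material surviving a separation. The acetonitrile extract is our finished product, and the rejected water is our oil. Wetting markedly lowers the atropine signal, probably because the protonated alkaloid remains in the water. The assumed limit may therefore be unattainable, leaving late samples near 7.5 µg/kg unquantifiable. A labelled standard corrects the ratio but cannot restore a peak, so settle the extraction before the calendar.

1. Start without water, shaking 2.5 g in 20 mL of acetonitrile for 30 minutes before adding 1.6 g of salts.
2. Compare raw areas against a wetted extraction with the same acetonitrile volume, including aged spikes, and hydrate only if that performs better.
3. Establish your quantification limit, then schedule monthly samples for as long as they should exceed it.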